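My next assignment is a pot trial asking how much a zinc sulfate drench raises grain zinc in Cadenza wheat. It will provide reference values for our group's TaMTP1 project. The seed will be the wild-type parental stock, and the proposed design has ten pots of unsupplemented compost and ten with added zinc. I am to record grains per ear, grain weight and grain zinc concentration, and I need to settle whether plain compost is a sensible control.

The mention of TaMTP1 makes me pause, because Cadenza lacking all three homeologs is sterile in plain compost. Zinc damages the male and female organs of those plants, and getting grain from them calls for sand and perlite with a very low-zinc feed. But that happens only when all MTP1 function is gone. My seed is wild type, with all six alleles intact, and even one is enough to keep a plant fertile in compost with or without added zinc. Both treatments will give me grain, so plain compost is the right control.

That leaves an ordinary trial, which I will run in this order.

1. I will mix one batch of compost thoroughly, save a sample to measure its starting zinc, and fill twenty identical pots with the same weight.
2. I will sow the parental stock, thin to the same number of plants per pot, and assign ten pots to each treatment at random.
3. I will give the treated pots their zinc sulfate and the controls an equal volume of water, with separate saucers so that drainage cannot carry zinc between them.
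4. I will randomize bench positions and keep watering and other feeding the same throughout.
5. At maturity, I will harvest each pot separately, count ears and grains, and thresh without galvanized or brass tools, which could contaminate the samples.
6. I will dry and weigh the grain, digest subsamples alongside blanks and a certified reference flour, and measure zinc by ICP-OES.
7. I will compare treatment means with the pot as the replicate, reporting zinc per grain as well as concentration in case grain size shifts.

Moving to sand and perlite would add work and would no longer tell us what a drench does for compost-grown wheat. I am keeping the design as proposed and ordering the compost.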